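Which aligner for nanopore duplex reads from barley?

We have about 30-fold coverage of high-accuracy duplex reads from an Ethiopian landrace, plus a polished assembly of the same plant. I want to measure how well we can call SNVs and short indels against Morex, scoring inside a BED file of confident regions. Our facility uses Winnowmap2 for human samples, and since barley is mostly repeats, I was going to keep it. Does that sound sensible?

Start with minimap2. The two tie in humans, but expect Winnowmap2 to give lower small-variant F1 in a plant that diverges from its reference.

Your landrace carries DNA that Morex lacks. However accurate the instrument, reads from that DNA have no correct placement. They settle on related repeats, even at mapping quality 60, and create clusters of false SNVs. Your BED file controls where you score, but cannot stop those reads from landing there. The damage can exceed that from polyploidy.

To check, simulate reads from your assembly at 10-fold and 30-fold coverage. Make a second set containing only reads with over half their bases originating in regions that align one-to-one with Morex. Align and call both sets, then score against assembly-derived variants. If filtering restores precision and stops it falling with depth, mismapping is responsible. Recall may drop somewhat.

Run both aligners and compare F1 = 2PR/(P+R), where P is precision and R is recall. The ranking rests on few samples, and truth sets built with minimap2 may favor it.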